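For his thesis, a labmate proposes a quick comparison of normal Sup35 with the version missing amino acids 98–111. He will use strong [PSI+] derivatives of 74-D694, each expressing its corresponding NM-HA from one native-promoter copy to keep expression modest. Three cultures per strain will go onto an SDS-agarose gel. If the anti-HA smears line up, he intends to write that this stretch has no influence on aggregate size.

Those smears will come from aggregates that have incorporated the tagged fragment while growing in the cell. The tracer is part of the material being measured, and with this deletion it changes the outcome. Without it, the mutant's aggregates are a little larger than wild type. With it, the difference disappears, even at the modest expression he has chosen. More cultures would only repeat the misleading match, and reprobing the same lysates with another antibody would leave the fragment in place.

He should return to the parents that lack NM-HA, match their Sup35 levels, and compare independent cultures on one gel with anti-Sup35. If the shift is slight, he can support it by growing the cells in 3 mM guanidine hydrochloride for 12 hours, washing, and counting heritable seeds as they recover.

Should he need HA detection, he should integrate the matching full-length allele with three epitopes between M and C, then verify that it gives the same shift as the parents. I would approve the experiment once the untagged parents are its main comparison.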